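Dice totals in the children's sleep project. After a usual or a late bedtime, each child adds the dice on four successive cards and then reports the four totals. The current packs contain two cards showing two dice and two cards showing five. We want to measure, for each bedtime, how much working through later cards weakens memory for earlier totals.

1. Rebuild packs, choosing each card's size independently. Fixed packs give easier totals longer waits, disguising forgetting.
2. Score against spoken totals, so that adding slips are not counted as forgetting.
3. Record each total's own card size. Children recall multi-step answers worse even with position balanced, although holding starts afterward. This is unconfirmed for dice, so measure it.
4. For each bedtime, fit a logistic model with child, categorical position, session, own card size and number of later five-dice cards. The last two terms separate a total's own cost from forgetting during later work.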